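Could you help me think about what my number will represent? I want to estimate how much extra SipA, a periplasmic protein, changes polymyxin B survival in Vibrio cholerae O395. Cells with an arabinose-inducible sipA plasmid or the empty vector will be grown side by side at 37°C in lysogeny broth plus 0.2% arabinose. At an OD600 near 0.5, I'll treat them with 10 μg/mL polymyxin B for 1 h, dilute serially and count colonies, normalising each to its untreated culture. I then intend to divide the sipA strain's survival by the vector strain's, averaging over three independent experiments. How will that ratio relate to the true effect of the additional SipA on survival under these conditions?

Let's write down what we divide. For each strain we have treated colonies over untreated colonies, which removes differences in starting numbers and baseline plating efficiency. We then divide one fraction by the other. Both strains have the same backbone, medium, arabinose and harvest density, so the intended difference is the extra SipA. If the untreated cultures keep growing during the hour, their growth also cancels, provided the rates are similar.

We might worry that filling the periplasm with any protein would protect the cells, perhaps by triggering an envelope stress response. That would require enough stress to change killing appreciably, which we have no particular reason to expect from a native periplasmic protein. More importantly, even protection by that route would be caused by the additional SipA. It would change our account of the mechanism without biasing the quantity we set out to measure. An unrelated periplasmic protein becomes a useful control if we later want to claim specificity.

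We should also consider whether killing continues after sampling, since O395 is a classical strain and is sensitive to polymyxin B. A hundredfold dilution brings the drug to at most 0.1 μg/mL, and spreading on agar lowers it further. With prompt dilution, carryover should be small. It would mainly matter if survival were so low that we had to plate nearly undiluted culture, where we would see counts failing to scale with dilution.

So we can take the ratio as a fair estimate of the true fold effect of the additional SipA, with no substantial built-in bias in either direction. A value of five means that about five times the fraction of cells survives, and we should combine the three ratios as a geometric mean. That number applies to this induction level, dose and exposure time, on top of the SipA the cells already make.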